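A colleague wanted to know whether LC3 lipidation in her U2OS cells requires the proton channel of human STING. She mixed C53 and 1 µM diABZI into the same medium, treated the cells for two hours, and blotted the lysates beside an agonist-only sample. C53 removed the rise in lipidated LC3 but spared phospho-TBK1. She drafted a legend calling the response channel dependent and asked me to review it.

The two compounds reached the cells together. Given that way, C53 can strand STING in pre-Golgi puncta that still activate TBK1. Most lipidation happens on post-Golgi vesicles, so failed transport could explain her blot. It shows only that lipidation is separable from TBK1 signaling.

I recommended repeating the experiment with C53 added after Golgi arrival. She should fix agonist-treated cells at 0, 30, 60, 90 and 120 minutes, stain STING and GM130, and calculate each cell's Golgi share of total STING intensity. C53 goes in when that share peaks and before LC3 puncta form, probably near 60 minutes. It stays on until lysis at two hours. Agonist-only, C53-only and simultaneous-addition samples belong on the same blot.

Parallel confocal images must show STING entering and leaving the Golgi, and loss of lyso-pHluorin puncta should confirm channel block. Labs differ on the trapping effect, so she should image her original condition too. If lipidation disappears while transport continues, her legend can claim pharmacological support for channel dependence.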